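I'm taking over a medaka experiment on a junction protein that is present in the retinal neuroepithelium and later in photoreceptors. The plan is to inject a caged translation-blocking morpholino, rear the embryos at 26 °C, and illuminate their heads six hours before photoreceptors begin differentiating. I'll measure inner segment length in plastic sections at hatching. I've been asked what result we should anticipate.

What strikes me is that the protein is there well before we interfere, and we only prevent its replacement. A pool that is no longer topped up still takes time to drain, and whatever depends on it continues meanwhile. Junction protein left over from the neuroepithelium could see these photoreceptors through their early growth. I therefore suspect that we'll find little change, whether or not the protein matters, and be tempted to write off its late role.

Uncaging may have to come nearly a day before the event. For zebrafish photoreceptor polarity proteins, that means light at about 30 hours post fertilization for an onset at 52. Ten hours ahead is too late, probably because of slow protein loss. I can't assume the same number for medaka, which develops more slowly.

I'll propose leads of 16, 22, 30 and 40 hours alongside the original six, plus injected siblings kept dark. Staining at the onset of differentiation should show which leads clear the protein. For the real experiment, I'll use the shortest one that does so while preserving the retinal layers.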